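## A formant clamp can leave half the deviation

Real-time formant shifting can reduce natural vowel variability far less than its setting implies. Take the rule heard = median + gain × (produced − median). On paper, gain 0 removes all deviation from the speaker's median. In a custom Audapter mode, the recorded feedback at gain 0 keeps about half the deviation measured at mid-vowel. The amount varies between speakers, and an occasional speaker gets no reduction at all. Yet magnification at gain 2.5 is accurate on average, so successful magnification does not validate attenuation.

Be alert whenever a design clamps, stabilizes or scales down natural formant variation and takes the dose from the setting. You risk labeling a partial reduction as complete removal, then reading unchanged behavior as independence from auditory feedback.

A likely explanation is that real-time tracking and filtering add errors that are large relative to the small deviations being removed. Alternatively, part of the residual could come from the offline measurement itself.

## Measure what reaches the headphones

A workable check is to record both microphone and headphone signals and track F1 and F2 offline over 40–60% of each vowel. Convert each formant to cents from that speaker's baseline median for the vowel, c = 1200 × log2(F / median), and compute each trial's distance, D = sqrt(c1² + c2²). For each speaker, calculate R = mean heard D / mean produced D, including a gain 1 control.

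Report R alongside the gain. Exclude speakers with R of 1 or more under attenuation, and set that rule beforehand.

## Choose the gain from the measured ratio

Pilot gain 0 first. If you want half the natural deviation and the pilot already leaves about that much, the first thing to try is a gain near 0, rather than 0.5. Raise the gain if the average R falls clearly below your target, and confirm R at your final setting.

## Other shifters, gains and time windows

The shortfall is established for one implementation, at gain 0 and mid-vowel. Do not assume that other software or intermediate gains deliver their settings, or that they leave the same residual. Measure R in your own setup. If your question concerns correction within a vowel, also measure the feedback early, over 5–30% of the vowel.

The ratio does not tell you whether speakers hear the residual. If behavior is unchanged, conclude only that the measured reduction had no detectable effect. Treat a nominal clamp as partial attenuation until your recorded output shows otherwise, and choose the gain from that output.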